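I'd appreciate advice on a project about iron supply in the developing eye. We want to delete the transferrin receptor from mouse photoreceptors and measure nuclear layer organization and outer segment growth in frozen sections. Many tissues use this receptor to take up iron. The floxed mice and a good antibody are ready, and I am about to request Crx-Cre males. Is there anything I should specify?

Specify the 219-kb BAC-Crx-Cre and verify what arrives. The same short name is used for a 12-kb line that also deletes in pigment epithelium, which would leave you unsure whose iron supply mattered. Confirm receptor loss in photoreceptors on your sections, as other retinal cells can mask it in lysates, and start around postnatal day 9 to catch development.

My reason comes from HSP90α-null mice. Removing their HSP90β with the 12-kb line causes poor growth and retinal whorls. Using the BAC line preserves growth and early layers, though most outer segments don't form. This is known for those chaperones, and I can't promise the same contrast for your receptor.

Why do the lines differ? Deletion outside the neural retina probably explains the poor growth. It might explain the whorls, but so might earlier, wider or fuller deletion inside the retina. Your choice doesn't depend on settling that, because you want the epithelium's iron uptake left alone in either case. Put the BAC line on your request.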